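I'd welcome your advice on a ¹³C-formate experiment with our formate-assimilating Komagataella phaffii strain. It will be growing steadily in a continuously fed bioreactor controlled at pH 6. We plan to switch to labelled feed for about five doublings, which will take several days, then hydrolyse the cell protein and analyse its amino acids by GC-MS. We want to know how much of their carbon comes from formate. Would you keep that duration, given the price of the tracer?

Yes, the tracer will be well spent. Long formate incubations backfire when non-growing K. phaffii has nothing else to live on and you measure free metabolites, whose label is lower after three days than after one. You are measuring protein in a well-fed, growing culture under pH control. Assimilation continues there, and new protein needs time to outweigh what was made before the switch.

Take a biomass sample before changing the feed, to serve as your unlabelled reference. Then switch to labelled formate at the same concentration and feed rate, keeping aeration and pH steady. Track growth so that you count actual doublings.

Ignoring turnover, the share of original protein halves with each doubling. Half is still old after one doubling, and about 3% after five. Stopping at one day would leave you with a large unlabelled contribution.

At the end, wash and hydrolyse the cells, and correct the amino acid data for natural isotope abundance and the small remainder of old protein. Go ahead with all five doublings.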